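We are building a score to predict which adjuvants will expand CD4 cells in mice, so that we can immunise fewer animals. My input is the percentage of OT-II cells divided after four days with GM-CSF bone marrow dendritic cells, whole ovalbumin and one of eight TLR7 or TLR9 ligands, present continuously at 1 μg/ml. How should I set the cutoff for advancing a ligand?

First regenerate your input with every condition in four arms from the start: solvent, 40 μM L-NMMA, 10 μM indomethacin, and the two together. Your ligands induce nitric oxide and prostaglandin E2 (PGE2), which arrest and can kill T cells, so a useful adjuvant could currently score near zero. The nitric oxide synthase inhibitor achieves little without the cyclooxygenase inhibitor.

For eight ligands, 96-well plates are convenient, with about 1×10^4 dendritic cells and 5×10^4 CFSE-labelled T cells per well. Run vehicle and each ligand with and without 25 μg/ml ovalbumin, so that you catch antigen-independent killing. Include uninhibited wells with 0.1 μM cognate peptide to separate ligands that flatten the protein response.

Sample the medium on days three to four, measuring nitrite by Griess assay and PGE2 and IFN-γ by ELISA. Read division, live numbers and CD4 death on day four. Where recovery is incomplete, titrate the drugs against the remaining nitrite and PGE2.

Express each response as a ratio to ovalbumin alone under the same drugs, since that control rises too. Keep two scores: stimulation under double inhibition, and suppression without inhibition, supported by mediator levels and death.

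Never set your cutoff on the rescued score alone. It hides suppression that may matter in animals, and a ligand inducing less nitric oxide and PGE2 may expand cells better despite ranking lower. This association is too thinly supported to supply a ready-made threshold.

Next, see whether the order survives two weeks with 5×10^3 T cells and 1×10^5 dendritic cells, with medium changes. Spike in congenic reference cells at harvest, and multiply the number added by the ratio of target to reference events.

Finally, calibrate both scores against expansion in mice around day eleven, since day four may show no separation. Leave the inhibitors out of the animals, and revalidate if you change cell source or wash the ligands out.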